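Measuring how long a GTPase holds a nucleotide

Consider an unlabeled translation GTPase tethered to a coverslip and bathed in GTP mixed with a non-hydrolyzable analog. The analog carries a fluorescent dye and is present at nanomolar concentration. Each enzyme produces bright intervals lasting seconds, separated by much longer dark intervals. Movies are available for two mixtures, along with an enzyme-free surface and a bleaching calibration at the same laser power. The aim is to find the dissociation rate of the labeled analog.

Most people would fit an exponential to the bright intervals and take its rate as the dissociation rate. After the usual bleaching correction, that is correct here.

Mixtures require more care when the signal follows a protein's stay on its partner. Labeled EF-G, for example, appears to remain on the ribosome through successive GDPNP molecules until GTP arrives and permits release. One bright event then spans several nucleotide occupancies, and its length grows with the analog:GTP ratio. In the present experiment, the dye is on the analog itself. The signal ends when that molecule leaves, and the long dark intervals keep successive occupancies apart. Competing GTP makes events rarer without changing what each one measures, so a further ratio series is unnecessary.

The analysis has five steps.

1. Select spots with the brightness of a single dye, and use the enzyme-free surface to confirm that nonspecific sticking is rare.

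2. Measure every bright interval whose beginning was recorded. Choose a minimum reliably detected duration, tmin, and discard shorter events. Retain intervals that reach the last frame as censored observations.

3. Pool the two mixtures and calculate kobserved = n/Σ(ti − tmin). Here n counts events seen to end, while the sum includes all retained durations, censored or complete.

4. Plot the survival curve on a logarithmic vertical axis. A straight line supports a single exponential, whereas clear curvature calls for an additional component.

5. Calculate koff = kobserved − kbleach, and obtain a confidence interval by resampling enzymes. If bleaching accounts for much of the observed rate, repeat at lower power, because the difference between two similar rates is imprecise.

Report one dissociation rate for both mixtures, stating the buffer and temperature. The value belongs to the labeled analog, since attaching a dye can alter a nucleotide's binding.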